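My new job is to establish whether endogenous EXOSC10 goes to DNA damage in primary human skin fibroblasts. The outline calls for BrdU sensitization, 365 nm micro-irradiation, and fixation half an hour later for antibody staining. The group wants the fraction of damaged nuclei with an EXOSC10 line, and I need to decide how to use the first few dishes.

Those dishes should tell me whether plain staining gives anything I can count. In HeLa cells, EXOSC10 is packed into nucleoli and its damage lines are hard to make out. Giving those cells 40 nM actinomycin D for 1 h before the laser spreads it into the nucleoplasm and yields more obvious lines. I don't know that fibroblasts will benefit, so I'll run that treatment beside vehicle.

I'll fix both dishes at 30 min, stain EXOSC10 together with γH2AX, and photograph targeted cells and untouched neighbours at the same exposure.

The concentration has to stay low, to act mainly on RNA polymerase I. Inhibiting polymerase II reduces recruitment in HeLa, so a heavy dose could remove the very signal I want. If γH2AX increases, or EXOSC10 leaves the nucleoli but forms no lines, I'll try less. Only if it remains nucleolar will I try slightly more.

If the vehicle lines are easy to score, I'll work without the drug. If they are poor and treatment improves them with no rise in γH2AX, I'll pretreat every dish and report the fraction as that of pretreated fibroblasts.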